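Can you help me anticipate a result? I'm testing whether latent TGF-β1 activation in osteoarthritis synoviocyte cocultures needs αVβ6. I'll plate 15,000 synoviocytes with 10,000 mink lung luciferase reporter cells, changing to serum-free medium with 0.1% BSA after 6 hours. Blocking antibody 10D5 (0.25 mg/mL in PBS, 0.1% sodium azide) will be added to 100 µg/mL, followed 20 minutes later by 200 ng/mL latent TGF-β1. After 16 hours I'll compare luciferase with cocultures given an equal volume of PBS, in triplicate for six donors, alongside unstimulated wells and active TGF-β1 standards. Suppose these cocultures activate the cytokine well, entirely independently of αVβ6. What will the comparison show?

I first wonder whether 100 µg/mL of immunoglobulin could lower the signal by itself. That seems unlikely to matter much, since it is a common blocking dose and the medium already contains ten times as much BSA.

Then I look at what comes with it. Going from 0.25 mg/mL to 100 µg/mL makes the antibody stock 40% of the well volume. The PBS control matches that dilution of the medium, but not the azide, which ends up at 0.04%, or about 6 mM. That is enough to inhibit cytochrome c oxidase substantially. Glycolysis may keep the cells alive, but over 16 serum-free hours I would expect impaired luciferase synthesis in the reporters, and perhaps less activation by the synoviocytes. Neither the unstimulated wells nor azide-free standards would reveal this.

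I therefore expect clearly lower luciferase with 10D5 across the donors, falsely suggesting that activation needs αVβ6. I would use azide-free antibody, or remove the azide by buffer exchange, and compare it with an isotype control in the same buffer. I would also test active TGF-β1 with the antibody preparation, since true αVβ6 blockade should spare that response. With the azide gone, 10D5 and control wells should look about the same.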